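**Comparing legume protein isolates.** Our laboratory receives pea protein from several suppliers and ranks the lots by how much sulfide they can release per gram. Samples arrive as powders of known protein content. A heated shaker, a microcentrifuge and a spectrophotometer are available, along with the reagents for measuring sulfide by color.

1. Suspend 0.5 mg of protein in 50 µL without ascorbate. Alkali suffices for release, and this seemingly helpful reductant lowers recovery in hot NaOH.
2. Add 100 µL of 0.4 M trisodium phosphate, chosen over NaOH for consistency.
3. Add 50 µL of 0.5 M SDS to keep protein dissolved.
4. Add 15 µL of 10% zinc acetate now, to catch sulfide as it forms.
5. Shake capped for 45 minutes at 95 °C, because release takes time. Verify the plateau for pea protein.
6. Pellet, wash away the protein and measure the trapped sulfide as methylene blue.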